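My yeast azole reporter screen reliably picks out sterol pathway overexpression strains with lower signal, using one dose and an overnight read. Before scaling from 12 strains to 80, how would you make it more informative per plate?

I'd replace the single dose with three doses plus vehicle, and read OD alongside the reporter. Lower signal alone could mean relief of azole stress, poor growth or a generally dim reporter.

1. Pilot a full dilution series on your existing 12 strains, then choose doses giving about 20%, 50% and 80% of the control's maximum induction.
2. Read every 20 to 30 minutes in that pilot. Choose a time before cultures saturate, since overnight reads can hide differences.
3. Fit 20 strains at four conditions on each 96-well plate, leaving 16 wells for empty vector in duplicate, a known hit and blanks. Four plates cover all 80.
4. Start at matched density, around OD600 0.05, and repeat on three days with shuffled positions instead of using technical triplicates.
5. Subtract blanks, divide signal by OD, and compare with that plate's empty vector. Keep basal signal, induction and growth as separate scores.

Less induction with better growth in drug suggests protection, while low signal even in vehicle suggests a basal or reporter effect. If the reporter is fluorescent, a constitutive second color helps separate these. Enzyme overexpression can also dampen induction nonspecifically despite normal growth. That may not apply in yeast, so check in the pilot by scaling each curve from its own minimum to maximum. A shifted half-maximal dose suggests altered sensitivity, while a lower plateau alone is inconclusive.

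Retest hits with full curves and terbinafine, which acts earlier in the pathway, to see which effects are azole specific. Include a PDR5 overexpressor if you can, because efflux can mimic a sterol pathway hit.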